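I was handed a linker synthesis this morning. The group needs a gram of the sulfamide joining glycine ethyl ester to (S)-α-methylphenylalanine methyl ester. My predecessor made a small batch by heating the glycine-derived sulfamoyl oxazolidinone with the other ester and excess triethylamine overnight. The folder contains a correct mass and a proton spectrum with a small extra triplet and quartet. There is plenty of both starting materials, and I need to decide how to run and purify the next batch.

Overnight heating with base makes me look at the α-carbons first. When an amino ester has a hydrogen on its stereocentre, those conditions may remove it and put it back on either face. With two such partners, I would be ready for diastereomers and would favour making the sulfamoyl chloride without base and coupling it cold.

Do these partners qualify? Glycine has α-hydrogens, but its α-carbon is not a stereocentre, so exchanging them changes nothing. The α-methylphenylalanine has a stereocentre, but a methyl group sits where the hydrogen would be. Deprotonation cannot invert it. With only one stereocentre in the product, there is no diastereomer to account for extra signals anyway.

So I will keep the oxazolidinone procedure. The amine is hindered, and I will follow conversion and let it heat as long as it needs.

The triplet and quartet look like an ordinary ethyl-containing leftover, perhaps a triethylammonium salt. I will compare their shifts with tabulated values, wash with dilute acid and brine, run the column and dry thoroughly. Routine NMR and a mass will finish the job.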